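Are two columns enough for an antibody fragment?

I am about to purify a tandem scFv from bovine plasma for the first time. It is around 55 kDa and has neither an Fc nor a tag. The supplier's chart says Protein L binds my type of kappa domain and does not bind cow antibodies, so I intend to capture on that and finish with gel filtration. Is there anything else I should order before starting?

Add a Protein G column between those two, and save what runs through it. Plasma holds so much IgG that even slight retention on Protein L can contaminate your eluate, whatever the chart says. Protein G catches roughly nine tenths of that IgG while an Fc-free fragment normally passes. Experience across constructs is limited, so try an aliquot first.

Start with a 50% saturated ammonium sulfate precipitation, and move the neutralized Protein L eluate into PBS, pH 7.2, before Protein G. Measure product and bovine IgG on both sides of that column. Removal is 1 − (IgG mass out / IgG mass in).

Two other contaminants can remain. Albumin bound to product mostly elutes early on Superdex 200, but bovine kappa chains of around 50 kDa hide inside the monomer peak, even a symmetrical one. Before pooling, examine 500 ng of each fraction by nonreducing 8% SDS-PAGE with silver staining. A band that falls from 50 to 25 kDa when reduced suggests light-chain dimers. Blot for product and albumin, and combine only the cleanest monomer fractions.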